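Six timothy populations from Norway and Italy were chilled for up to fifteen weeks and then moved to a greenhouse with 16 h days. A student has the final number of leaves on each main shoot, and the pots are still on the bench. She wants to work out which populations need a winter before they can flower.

Leaf production ends when an apex turns floral, but a vegetative shoot may also stall or yield to side tillers. Flowering and non-flowering plants can therefore have equal totals, so flat counts cannot exclude a cold response.

It follows that she must compare heading over about 100 days and score tillers as vegetative, merely elongating or generative. Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and equally good heading means unresponsive. Because 20 h days can replace cold in northern types, each verdict must say "at 16 h".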